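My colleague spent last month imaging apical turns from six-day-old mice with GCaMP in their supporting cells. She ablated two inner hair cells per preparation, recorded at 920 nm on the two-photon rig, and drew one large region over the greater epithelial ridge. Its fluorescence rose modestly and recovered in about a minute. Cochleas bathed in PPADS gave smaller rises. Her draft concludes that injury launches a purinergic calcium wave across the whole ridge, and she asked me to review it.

I told her that the draft lacks its most important comparison. Cochlear epithelium containing no indicator can brighten after ablation, for about as long, and PPADS reduces that brightening as well. She probably has a real calcium wave, particularly in any bright, crisp cells, but its size, reach and drug sensitivity could all be overstated.

I asked her to lesion GCaMP-negative littermates at the same age, turn, depth, power, gain and lesion size. She needs several pups, because the effect appears only in some recordings. It is presumed to come from supporting cells shrinking, but it has been little studied, and only these animals will show its size on her rig.

Next, she should stain for GFP and replace her large region with separate outlines of expressing cells and diffuse patches, drawn on standard-deviation projections. Any non-expressing neighbours provide an internal comparison. After subtracting a quiet background region, she should take F₀ from the 30 seconds before the lesion and compute ΔF = F − F₀ alongside ΔF/F₀, since the ratio alone exaggerates changes in dim tissue. A response must rise three standard deviations above baseline and then fall. Single-cell traces may reveal brief transients that her average concealed.

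For the diffuse component, she should count pixels above a fixed, noise-appropriate threshold, subtract the running mean of the previous 30 seconds, and integrate the positive deflections. The immediate post-lesion deflection should be left out and examined in regional traces.

Finally, she should replace her pooled drug groups with paired lesions at fresh sites, before and during PPADS, in both genotypes. Untreated pairs will reveal order effects.

She can claim calcium where the signal follows expressing cells and clearly exceeds the negatives, and calcium suppression if the drop also exceeds theirs. Until then, the draft should say "PPADS-sensitive fluorescence increase".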